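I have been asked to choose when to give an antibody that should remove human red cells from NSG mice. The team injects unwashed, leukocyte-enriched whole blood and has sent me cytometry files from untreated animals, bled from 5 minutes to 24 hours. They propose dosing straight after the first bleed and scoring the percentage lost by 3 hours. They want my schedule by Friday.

Before choosing a time, I need to know what happens without antibody. By 5 minutes, some human cells will already be sequestered, and with this product they seem to re-enter the blood over 2–4 hours. Untreated mice will probably read above 100% at the proposed endpoint. An effective antibody could remove many cells, leave the reading near baseline, and be scored as useless.

Waiting until the next day will not help, because few human red cells will remain. I will therefore ask for leukoreduced cells, matched doses and body weights, and a baseline at 3 minutes, followed immediately by antibody or isotype control.

Each inoculum will also get about 20 µl of washed fluorescent mouse red cells. I will divide the human-to-tracer ratio at each bleed by the injected ratio, then calculate the effect as 1 − (treated recovery ÷ control recovery) at 3 hours.

If whole blood is essential, I need concurrent controls and a pilot sampled frequently from 1 minute. The rebound is too variable and thinly documented for a fixed correction.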